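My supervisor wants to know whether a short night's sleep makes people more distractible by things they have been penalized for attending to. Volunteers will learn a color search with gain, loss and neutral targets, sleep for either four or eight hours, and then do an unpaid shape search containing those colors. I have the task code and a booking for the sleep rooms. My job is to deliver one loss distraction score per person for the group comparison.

The sleep comparison depends on what training teaches, so I'll start with expected payoff when correct minus expected payoff when missing. If I kept people motivated by taking 5¢ for a hit and 15¢ for a miss, that would be +10¢. Any sleep effect might then concern reward.

Instead, all mistakes and late answers will be worth nothing. Four in five correct loss responses will cost 10¢, and the fifth will earn 10¢, in random order. Gain gets the opposite odds, and neutral pays zero. With instructions saying only that the balance can rise or fall, responding should mostly hold up, though I'll pilot it.

Loss hits will probably lag, which could shrink my score through lack of practice. The code must therefore always pick the color furthest behind in hits.

My score is response time with loss distractors minus that with trained neutral distractors. It may be near zero, so I'll confirm gain capture too. After testing, I'll ask what changed the balance and check whether mentioning color interacts with distractor condition. Greater loss capture in those volunteers would suggest they sought the color in order to skip it.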